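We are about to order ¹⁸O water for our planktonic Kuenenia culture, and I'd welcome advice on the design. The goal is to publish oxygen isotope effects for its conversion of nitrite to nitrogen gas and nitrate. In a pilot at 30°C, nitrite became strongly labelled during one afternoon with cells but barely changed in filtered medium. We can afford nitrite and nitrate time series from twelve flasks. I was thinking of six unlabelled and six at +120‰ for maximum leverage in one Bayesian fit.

Keep twelve flasks, but put three each at unlabelled, +25, +55 and +110‰, sharing every harvest among the levels. Then give each flask its own fit.

Your pilot points to fast, cell-driven oxygen exchange. Whatever part of it your equations miss can masquerade as fractionation, increasingly so in heavier water. One fit to two endpoints would return a convincing compromise containing that error. Evidence on how often this happens is thin, and the graded series lets you check your culture.

Represent exchange by k(δwater + 12‰ − δnitrite), adding a fitted biological rate to the filtrate rate to obtain k. Choose priors that allow normal and inverse effects, and check that the data move them.

Next, look for a slope against water δ¹⁸O in every parameter. Test the overall nitrate term too, which is two thirds of the oxidation effect plus one third of the water incorporation effect. Its better precision does not protect it from bias.

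Run your joint fit only if slopes are absent. Otherwise, scan fixed, common k values and publish any unresolved drift as model uncertainty.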